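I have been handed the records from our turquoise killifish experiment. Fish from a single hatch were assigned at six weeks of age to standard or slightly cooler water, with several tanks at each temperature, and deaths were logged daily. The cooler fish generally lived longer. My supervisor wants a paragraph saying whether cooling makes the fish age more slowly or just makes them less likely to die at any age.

The tempting first move is to fit the Gompertz hazard, h(t) = a·exp(bt), and announce slower aging if b drops significantly. But I have one hatch. Another could show the same overall benefit and divide it quite differently between a and b, however small my P value is.

The parameters can compensate, since log HR(t) = Δlog(a) + Δb·t. Some extra early deaths in the cool tanks would raise the fitted baseline and flatten the slope, which would look like slower aging. Bootstrapping by tank won't rescue me, because it cannot reveal variation between hatches.

So this is what I'll do.

1. I'll lead with the survival curves and Cox hazard ratio.
2. I'll count time from the temperature switch in both groups, including only fish alive then, and use R's flexsurv: `flexsurvreg(Surv(t, event) ~ cool, anc = list(shape = ~cool), data = fish, dist = "gompertz")`.
3. I'll give baseline hazard (the rate, a) beside mortality doubling time (ln(2)/b, with b the shape), both with intervals, as descriptions of this hatch.
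4. I'll overlay the fits on Kaplan–Meier curves, then refit with delayed entry and with the oldest fish censored. If a and b move in opposite directions, I'll suspect compensation first.
5. I'll request an independent hatch, which matters most. After fitting it separately, I'll compare slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and baseline effects likewise. A label needs an effect that returns with similar direction and size. Calling the other parameter unchanged needs narrow intervals around zero.

The evidence for this instability comes from limited mouse work, and my refits are only precautions, so the repeat is how I'll learn whether it affects our fish. For now, the paragraph will say that cooling extended survival and that its effect on the rate of aging awaits replication.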